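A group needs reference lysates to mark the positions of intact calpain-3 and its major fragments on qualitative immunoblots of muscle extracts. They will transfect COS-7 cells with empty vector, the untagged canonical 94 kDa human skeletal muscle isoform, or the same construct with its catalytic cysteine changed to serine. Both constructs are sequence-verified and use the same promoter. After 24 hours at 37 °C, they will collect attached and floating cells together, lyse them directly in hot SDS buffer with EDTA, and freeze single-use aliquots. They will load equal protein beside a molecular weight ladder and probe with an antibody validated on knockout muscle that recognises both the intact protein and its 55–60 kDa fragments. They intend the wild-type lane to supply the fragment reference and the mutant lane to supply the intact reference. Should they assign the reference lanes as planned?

Calpain-3 is unusual in how rapidly it cleaves itself. When the full-length muscle isoform is expressed in cultured cells without its normal muscle partners, little remains at 94 kDa, and autolysis within its insertion sequences yields fragments around 55–60 kDa. That instability would frustrate an attempt to use wild type as an intact standard, but here it supplies the desired fragments. Any surviving full-length protein would do no harm.

The intact reference depends on stopping that reaction. Replacing the catalytic cysteine with serine effectively abolishes autolysis, and the change in mass is far too small to resolve on a gel. COS-7 cells have their own calpains, but these are unlikely to consume an overexpressed protein under ordinary culture conditions. Minor cleavage would still leave an identifiable 94 kDa band. Neither construct carries a tag that could shift the intact protein or a terminal fragment away from its position in muscle.

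Could the preparation distort the pattern? EDTA alone would be an uncertain safeguard, because calpain-3 can also be activated by sodium, but hot SDS rapidly denatures it and other proteases. Collecting floating cells retains any that detach through expression of the active enzyme, and single-use aliquots limit later deterioration. The two constructs may accumulate to different levels despite their shared promoter, which is unimportant when only band positions are being compared.

Band identity is also well supported. The antibody recognises both forms and has been validated on knockout muscle, the empty-vector lane will expose cross-reacting COS-7 proteins, and the ladder provides an independent check on size. Abundant myosin and other proteins can slightly distort migration in muscle extracts, but hardly enough to confuse 94 kDa with 55–60 kDa. A matching position would not prove how a muscle fragment arose, and the proposed use does not require that.

The lanes should be assigned as planned, with wild type marking the fragments and the catalytic mutant marking intact calpain-3. This expectation is strong, and no additional control is needed.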